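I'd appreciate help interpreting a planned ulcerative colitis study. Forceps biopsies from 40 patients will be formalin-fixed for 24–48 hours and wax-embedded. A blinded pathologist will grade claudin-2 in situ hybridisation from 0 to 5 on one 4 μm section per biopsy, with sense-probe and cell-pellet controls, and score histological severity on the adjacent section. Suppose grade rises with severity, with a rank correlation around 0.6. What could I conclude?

If this result misled you despite clean controls, I would look first at sampling. Colitis can vary from place to place, so one section might misrepresent its biopsy. However, your two scores come from sections 4 μm apart, which share essentially the same crypts and infiltrate. Cutting depth would have to alter them independently to matter much, and that would usually weaken a correlation.

Cell pellets also cannot reveal RNA loss in an individual biopsy. But small biopsies fix quickly, 24–48 hours is reasonable, and degradation would have to be worse in mild disease to create your trend. That is unlikely, and ulceration would tend to remove signal from severe cases.

Finally, claudin-2 is concentrated in immature crypt cells, which expand during regeneration. This could contribute to the rise, but it would be an explanation for a real association.

You could conclude that claudin-2 mRNA signal is moderately strongly associated with local histological severity in ulcerative colitis. With 40 independent patients, the 95% interval would be roughly 0.35–0.77. This would not by itself establish more protein, a leakier barrier or a causal role, nor separate higher expression per cell from more expressing cells.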